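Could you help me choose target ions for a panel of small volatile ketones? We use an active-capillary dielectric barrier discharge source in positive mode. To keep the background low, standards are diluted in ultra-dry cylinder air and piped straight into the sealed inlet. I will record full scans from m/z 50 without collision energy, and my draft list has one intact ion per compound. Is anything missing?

Your intact ions may barely appear, and adding NO⁺ adducts is unlikely to help. Without water, the main reagent can be m/z 29, probably N₂H⁺. It protonates small ketones with roughly 320–350 kJ/mol to spare, so full scans resemble collision-induced spectra of MH⁺ even with no collision energy. Lower your scan limit to m/z 10 and check a blank for 29, 30 and 32. To keep your list, bubble about three quarters of the flow through pure water, wait at least eight minutes, and hold humidity steady. Then target MH⁺ and its hydrate.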